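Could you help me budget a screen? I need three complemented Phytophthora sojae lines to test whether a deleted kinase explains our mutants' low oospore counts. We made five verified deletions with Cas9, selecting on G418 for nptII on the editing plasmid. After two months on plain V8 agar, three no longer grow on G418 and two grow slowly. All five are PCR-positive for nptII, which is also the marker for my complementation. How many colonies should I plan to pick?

Use G418 again, but only in a mutant with no resistance and no detectable nptII transcript, and size the screen from a pilot in that line. A partly silenced recipient yields many colonies that took up nothing, which would wreck any budget. A fully silenced one should give negligible background, while fresh nptII still confers resistance. Your positive PCRs therefore disqualify nobody.

1. Set aside the two slow growers. Retest the other three on 50 μg/ml G418 beside wild type and a resistant line, rejecting any that grow at all.
2. Run nptII RT-PCR, with actin and the resistant line as controls. Keep only mutants with a good actin signal and no nptII signal.
3. Regenerate their protoplasts without plasmid. You need healthy regeneration without drug and no colonies on G418. Otherwise, switch lines, or subculture longer and retest. Support for this approach comes from very few recipients in one strain, so this check is essential.
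4. Put synonymous changes in the construct's original guide sites, since Cas9 and the guide may linger. Introduce it with fresh nptII plasmid and select at 50 μg/ml, alongside another no-plasmid control.
5. If that control is clean, purify colonies through single zoospores and genotype them.
6. Compare kinase transcript with wild type at the stage when it is normally expressed. Do this before counting oospores, because a correct but silent insertion would look like failed rescue.

The number to pick is the number of lines wanted divided by (fraction correctly edited × fraction of those expressing). If your pilot were to give one third and one half, you would need about 18 colonies, plus spares. A silencing-prone locus could require several times as many.

If background persists, change to oxathiapiprolin selection. You would also need another marker for any mutant in which nptII itself replaced the gene.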